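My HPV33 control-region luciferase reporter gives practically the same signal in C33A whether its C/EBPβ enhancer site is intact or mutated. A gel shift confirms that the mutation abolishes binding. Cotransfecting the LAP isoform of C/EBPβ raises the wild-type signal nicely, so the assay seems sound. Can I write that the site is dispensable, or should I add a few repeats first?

Try another host before doing either. Activating C/EBPβ sites can be silent in C33A yet contribute severalfold in HeLa or keratinocytes. One possible reason is that C33A is deficient in the chromatin remodelers BRM and BRG1. Your LAP result does not settle this, since an overexpressed factor may stimulate a promoter indirectly. Repeats cannot reveal activation that the cells never supply.

Transfect the same plasmid preparations into HeLa and C33A in parallel, with a known activating-site mutant as the positive control. Use several reporter doses and a fixed amount of normalizing plasmid. Within each line, divide the mutant's area under the normalized dose-response curve by the wild type's.

To claim no meaningful effect in C33A, choose an equivalence margin beforehand, perhaps 0.8 to 1.25, and require the ratio's 90% confidence interval to fit inside it. If it does, and activity falls in HeLa, your binding data support a site whose function depends on cell type.

Evidence for HPV33 is thin and laboratories do not all agree, so let that comparison decide your wording.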